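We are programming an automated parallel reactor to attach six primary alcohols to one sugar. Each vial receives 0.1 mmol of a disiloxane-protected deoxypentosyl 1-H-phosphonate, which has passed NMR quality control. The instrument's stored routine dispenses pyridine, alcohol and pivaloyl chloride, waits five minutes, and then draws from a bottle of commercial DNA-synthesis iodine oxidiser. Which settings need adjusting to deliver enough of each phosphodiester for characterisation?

Start with the bottles. Replace the solvent with dry 2,6-lutidine, remove the commercial oxidiser, which normally contains pyridine, and flush both lines. Your sugar is reactive, and pyridine could displace its activated anomeric phosphorus group during either stage. You risk making an N-glycosyl pyridinium salt as a major by-product in every vial. Lutidine's crowded nitrogen attacks carbon much less readily.

Program 2 mL of lutidine and 0.5 mmol of alcohol per vial of dried salt, ten minutes of mixing, and slow delivery of 0.45 mmol of pivaloyl chloride at room temperature. Extend the hold to about 22 hours, with sampling pauses for ³¹P NMR. Advance each vial when its coupling is complete, as an excessive hold opens the disiloxane.

Next, chill the block to 0 °C and dispense 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. After an hour, quench with thiosulfate in triethylammonium bicarbonate buffer.

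Provisionally allow for 0.04 mmol of purified diester per vial. These conditions are not established across sugars, so verify one position before filling the rack.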